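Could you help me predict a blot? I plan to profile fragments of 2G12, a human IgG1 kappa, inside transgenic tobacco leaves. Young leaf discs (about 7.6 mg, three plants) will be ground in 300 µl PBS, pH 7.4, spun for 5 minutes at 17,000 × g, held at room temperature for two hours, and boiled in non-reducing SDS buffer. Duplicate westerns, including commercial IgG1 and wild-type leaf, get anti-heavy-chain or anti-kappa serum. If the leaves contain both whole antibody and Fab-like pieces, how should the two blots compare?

Your first constraint is how much antibody reaches the gel. At a rough 10 to 100 µg per gram of leaf, a disc holds about 75 to 750 ng, so a 15 µl load carries around 4 to 40 ng. That suits a western, although minor fragments may be faint. Total protein will be only a few micrograms per lane, so Rubisco, whose large subunit runs near Fab, should cause little masking.

The two-hour hold deserves thought, because leaf proteases could make fragments in the tube. To mislead you, they would have to rival the cleavage accumulated over days in the plant. Grinding dilutes the tissue about fortyfold, young leaves are relatively low in proteases, and the main vacuolar and apoplastic enzymes prefer acidic conditions. Your 300 µl of PBS should comfortably buffer roughly 7 µl of sap. I would therefore expect little extra cleavage, which you could confirm by boiling one aliquot immediately.

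I also considered 2G12's unusual domain exchange, which locks its two Fab arms together and might suggest a 100 kDa fragment. That interaction is non-covalent, so boiling in SDS separates the arms unless a hinge disulfide still joins them. Each kappa chain stays disulfide-linked to its heavy-chain partner.

Both blots should show whole antibody at roughly 150 kDa or a little above, alongside the commercial IgG1. The anti-kappa blot should also show clear Fab-like bands at about 40 to 50 kDa. These will probably be weak or absent with anti-heavy-chain serum, which usually recognises mainly Fc, though they can appear if it binds CH1 well. Any F(ab′)2 near 100 kDa should likewise favour anti-kappa, as will free light chain near 25 kDa. Surviving Fc near 50 kDa would appear only with anti-heavy-chain serum, so bands at that size on the two blots need not be the same species. Wild-type lanes should be essentially blank.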